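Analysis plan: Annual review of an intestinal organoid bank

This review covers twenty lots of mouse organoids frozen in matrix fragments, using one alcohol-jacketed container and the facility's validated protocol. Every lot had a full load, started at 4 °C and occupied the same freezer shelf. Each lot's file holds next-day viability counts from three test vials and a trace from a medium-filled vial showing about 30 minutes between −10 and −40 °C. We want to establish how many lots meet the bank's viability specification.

The existing next-day counts will serve as the endpoint. Such counts can flatter a bank when a passive container is trusted on its rating and actually cools much faster, leaving injuries that take days to surface. In these files, however, each trace shows a fall of 30 °C in about 30 minutes, which is the intended 1 °C/min under the real working conditions. There is no unverified cooling rate to investigate, and the review will proceed without new freezing runs or longer cultures.

For each test vial, viability will be the number of live cells divided by all cells counted. The three values will be averaged to give one result per lot, since vials frozen together are not independent preparations. Each mean will be compared with the bank's existing specification.

The report will state how many of the twenty lots pass, list each mean and range, and plot the means by freezing date. Any lot below the limit will be withheld and handled under the usual retesting rule.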